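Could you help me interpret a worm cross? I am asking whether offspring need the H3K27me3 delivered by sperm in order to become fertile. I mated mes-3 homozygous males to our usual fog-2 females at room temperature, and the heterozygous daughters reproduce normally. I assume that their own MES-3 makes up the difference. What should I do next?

Fertile daughters can arise because the mother's background never exposes the defect. Sterility reportedly requires mes-3/+; fem-2(ts) mothers, and then even heterozygotes are mostly sterile, which makes zygotic rescue a weak first explanation.

Repeat your cross beside one using those mothers. Feminize them by shifting their parents to 24 °C as L4s, then mate and rear offspring at 15 °C, including marked-sperm controls. Once that works, vary the feminizing mutation and rearing temperature separately, since evidence for each requirement is thin. Until then, limit your conclusion to your mothers and temperature.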